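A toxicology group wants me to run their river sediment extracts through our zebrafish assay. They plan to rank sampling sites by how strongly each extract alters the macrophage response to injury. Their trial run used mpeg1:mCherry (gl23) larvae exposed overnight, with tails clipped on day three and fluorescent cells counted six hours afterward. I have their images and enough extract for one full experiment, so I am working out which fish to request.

What worries me is that gl23 puts mCherry in some neutrophils too, and six hours is when neutrophils crowd the wound. An irritant extract that attracts more of them would look like a macrophage stimulant. One that suppresses them would look toxic to macrophages. The sites could end up in the wrong order, and the red images alone can't settle it.

So I'll request gl23 crossed with mpx:GFP (i114) and spend the extract only on larvae with both reporters. Their single-reporter siblings will do for thresholds and channel leakage. Going slice by slice through a standard wound area, I'll treat any cell that is green throughout as a neutrophil, however red it is. The ranking will use the remaining red cells, including any with swallowed green fragments.

Could I just discount their existing counts? No, because each extract may shift the overlap. My rough expectation is a seventh of all labeled cells, whereas the reciprocal color combination gives about a fiftieth, and I have no evidence for either under sediment exposure. I'll log the fraction for each site and the solvent control.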